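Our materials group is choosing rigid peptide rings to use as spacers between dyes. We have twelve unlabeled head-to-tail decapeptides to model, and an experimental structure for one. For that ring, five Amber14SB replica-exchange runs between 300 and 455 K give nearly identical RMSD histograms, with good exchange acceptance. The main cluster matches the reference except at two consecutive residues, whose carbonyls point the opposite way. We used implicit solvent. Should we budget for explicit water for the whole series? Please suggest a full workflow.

The two consecutive reversed carbonyls are the clue. Correcting them may require a concerted flip of neighboring ψ angles, which Amber14SB can make rare even at 455 K. Your repeats all face that barrier, and good acceptance does not show that it was crossed. Explicit water can cost up to a hundredfold more without reliably helping.

Diagnose the known ring first.

1. Identify which φ, ψ and ω angles differ from the reference, and trace them over time. If they never switch, or switch only one way, the populations are unreliable.
2. Increase the ceiling until they switch repeatedly, changing nothing else. Depletion of the cluster at 300 K implicates trapping.
3. Try simulated tempering with the original parameters. Separately, try the original sampler with Amber96 ψ terms inserted.
4. Question the model's energetics only if the cluster still wins with crossings in both directions.

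Then predict each spacer by pooling, which works because false basins usually vary with protocol while the native basin keeps appearing.

1. In generalized Born solvent, run Amber96 and Amber14SB, each with replica exchange (eight replicas of 1 μs) and simulated tempering (10 μs, 300–500 K).
2. Drop the first 10% and retain the 300 K frames.
3. Within and between protocols, compare each RMSD histogram P with the mean Q. Calculate JSD = ½KL(P‖M) + ½KL(Q‖M), where M = (P+Q)/2 and KL is relative entropy. Below 0.05 counts as agreement.
4. Inspect F = −kT ln(density) over RMSD and radius of gyration.
5. Join equal numbers of frames from each protocol and superpose the backbones.
6. Retain the coordinate principal components covering 80% of the variance, apply HDBSCAN, and select the largest cluster's centroid.

Pooling mainly insures against an unlucky protocol, and its populations are not equilibrium weights. Support comes mostly from rigid designed rings, so confirm that it recovers your known structure.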